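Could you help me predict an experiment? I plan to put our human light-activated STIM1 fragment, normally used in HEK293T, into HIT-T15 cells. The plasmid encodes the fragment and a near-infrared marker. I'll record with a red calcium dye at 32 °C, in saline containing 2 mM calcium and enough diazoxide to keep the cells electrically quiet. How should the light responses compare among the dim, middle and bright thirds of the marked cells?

With β-cells one first thinks of spontaneous calcium spikes masking the response, but your diazoxide takes care of the firing that drives them.

My attention goes to the fact that you're ranking cells by a protein that cannot produce the signal itself. When an activator works through something the cell provides, the proportion between them can matter more than the amount you introduce. A dose curve from one host may therefore have another shape in the next.

Your marker tracks the fragment, but calcium enters through the cells' own Orai channels. You might guess at a rise and then a plateau, yet in HIT-T15 the response actually declines with expression. Surplus fragment might interfere with scarce channels, or activity in darkness might raise the baseline or inactivate them. None of this has been tested. Either way, judging by your bright third could persuade you that the tool barely works.

So expect the dim third to do best and the bright third worst, however uniformly HEK293T responds. You'll need to measure the steepness yourself. Keep barely marked cells and nonresponders, calculate (F − F0)/F0 near 100 seconds, and plot it against marker intensity cell by cell. Plot the unstimulated baseline as well, since a high F0 shrinks a normalized response. Alongside, run a modest dose of a construct carrying the fragment and human Orai1 on one transcript. With the matching channel supplied, the three groups should respond much more alike.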